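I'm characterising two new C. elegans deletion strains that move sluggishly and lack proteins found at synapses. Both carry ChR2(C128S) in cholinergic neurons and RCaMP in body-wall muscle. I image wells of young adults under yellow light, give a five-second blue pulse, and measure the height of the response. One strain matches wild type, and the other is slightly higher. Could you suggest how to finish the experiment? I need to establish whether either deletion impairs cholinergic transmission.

These signals arise in two stages: the neurons release acetylcholine, and the muscle converts that input into a calcium rise. Height therefore reflects both release and muscle responsiveness. When loading or priming fails, the muscle appears to become more excitable, and the peak can look normal despite very little release. Prolonged demand exposes the shortage, so the main change I recommend is a much longer stimulus.

1. Prepare wells of about 1,000 worms for both deletions, wild type and a known release mutant, with three or more independent replicates.
2. Collect a baseline, then apply blue light for a full two minutes. Although your channelrhodopsin closes slowly, the yellow light shuts it, so a pulse will not suffice. Expect wild-type pools to crest within 20 seconds and fall over the remaining 100.
3. Remove the fluorescence step caused by the blue light. Worms grown without retinal should then show no response.
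4. Convert each well to N(t) = ΔF(t)/ΔF(peak), using that well's own peak.
5. Graph each deletion's N(t) minus that of wild type. A sustained negative difference beginning around 20–25 seconds is the sign of fatigue.
6. Summarise each well by its late mean N(t). Begin with 90–120 seconds, tune the interval for the clearest separation of pilot controls relative to their noise, and then leave it fixed. Report each strain's gap from wild type. Because this index has not been validated, confirm it on a new set of controls.

Retain amplitude and time to peak, as the index overlooks pure size changes and can flatter weak or slow responses.

An ordinary peak with early decline would fit a loading or priming defect. A quicker, often higher rise with marked fatigue would fit faulty recycling. Larger responses with normal kinetics can accompany presynaptic calcium-channel defects, while smaller ones suggest receptor or synaptotagmin defects. These patterns rest on few alleles, and loading defects can mimic recycling defects, so use electrophysiology before assigning a mechanism.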